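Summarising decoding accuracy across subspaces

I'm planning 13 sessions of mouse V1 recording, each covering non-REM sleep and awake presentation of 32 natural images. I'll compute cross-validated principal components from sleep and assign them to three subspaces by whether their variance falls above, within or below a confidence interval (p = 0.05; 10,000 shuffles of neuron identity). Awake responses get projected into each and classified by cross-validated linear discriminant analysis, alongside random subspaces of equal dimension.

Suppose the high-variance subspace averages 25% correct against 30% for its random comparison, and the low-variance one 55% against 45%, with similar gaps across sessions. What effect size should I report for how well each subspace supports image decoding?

I first need a reference for each accuracy. Guessing among 32 images gives 3.1%, so both subspaces carry substantial information. But their random comparisons score 30% and 45%, presumably because they differ in dimension. The raw 30-point gap between the subspaces therefore mixes how many dimensions each has with how useful those dimensions are.

I also wonder whether cutting a continuous variance spectrum into three could manufacture the difference. The cutoffs set each subspace's size, but the matched random comparisons account for that. They are also chosen from sleep, without image labels, so they cannot select for lucky decoding. Borderline components would have to carry enough information to erase a 15-point contrast consistently across sessions, which seems unlikely. I would avoid claiming three naturally distinct classes, but the comparison holds.

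That leaves the choice of scale. A standardised effect such as paired Cohen's d could be enormous simply because the gaps are similar across sessions, and it would say little about how much decoding improves. Percentage points answer that directly.

I would report the mean paired difference from dimension-matched random subspaces: −5 percentage points for the high-variance subspace (25% versus 30%) and +10 for the low-variance one (55% versus 45%). I would give each a 95% confidence interval from the 13 session differences, respecting any grouping by mouse, and treat the middle subspace the same way. Alongside these belong the dimension counts and the 3.1% chance level. My reading would be that both support image decoding, with the low-variance subspace doing better than an arbitrary subspace of its size and the high-variance one somewhat worse, though still at eight times chance.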